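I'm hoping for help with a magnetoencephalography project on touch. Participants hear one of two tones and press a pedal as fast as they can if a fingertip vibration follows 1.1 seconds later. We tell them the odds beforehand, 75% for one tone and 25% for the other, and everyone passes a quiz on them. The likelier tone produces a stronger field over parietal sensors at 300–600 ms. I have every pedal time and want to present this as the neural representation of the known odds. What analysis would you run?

I would first test whether that field follows what people do with the odds. Passing your quiz does not mean they ready their foot on every trial, and your average for the likely tone probably contains more prepared trials. That alone could create the difference.

Take one amplitude per correctly detected vibration, from fixed sensors in your tone window. For each 25% trial, find an unused 75% trial from that person with a pedal time within 5 ms, preferring the closest in the session. Average likely minus unlikely, then redo it allowing 10 and 15 ms. Confirm that the paired times are balanced and that a few people who ignore the tones are not supplying most pairs.

Next, keep only 75% trials and subtract each person's slowest-third amplitude from their fastest-third amplitude. Put participant-level confidence intervals on both results.

If equal speed removes your effect and unequal speed reproduces it, describe it as cue use. If it withstands all three tolerances, you can argue for sensitivity beyond speed. The EEG literature is divided on this, so let your own recordings decide.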